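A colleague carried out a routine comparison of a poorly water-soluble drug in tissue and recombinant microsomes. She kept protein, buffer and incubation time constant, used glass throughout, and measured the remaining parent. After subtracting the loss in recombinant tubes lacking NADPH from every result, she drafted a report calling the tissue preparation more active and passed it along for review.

Non-metabolic loss of a hydrophobic drug can vary between preparations by tens of percentage points, even under conditions this well matched. Everything she credits to tissue enzymes could thus be background. The draft should give tissue parent recovery alone and declare the fraction metabolized undetermined, with no interim estimate.

The evidence for this effect is too limited to supply a correction factor. She should repeat the work with each preparation's own control, compute 100 × (parent without NADPH − parent with NADPH) / starting parent, and accept only differences clearly beyond replicate scatter.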